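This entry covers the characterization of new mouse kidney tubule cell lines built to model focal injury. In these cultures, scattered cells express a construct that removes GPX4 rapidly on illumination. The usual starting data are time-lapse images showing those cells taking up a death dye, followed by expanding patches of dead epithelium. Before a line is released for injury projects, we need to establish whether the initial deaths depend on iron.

1. Use 2,2′-bipyridyl as the deciding chelator, because it reaches intracellular iron. Poorly permeant deferoxamine may halt patch growth yet fail to save the initiating cells, even with hours of pretreatment.
2. Prepare 15.6 mg/mL in DMSO and dilute 1:1000 for 100 µM. Test it in darkness, reducing dose or duration if the tubule cells suffer.
3. Photograph the construct's fluorescence first, since illumination destroys the tag that identifies initiators.
4. Apply bipyridyl or 0.1% DMSO before light and leave it on. Try a 30–60 minute lead, although the optimum is unknown.
5. Run 100 µM deferoxamine separately to examine spread. Evidence for the contrast is narrow and varies between laboratories, so check each new line.
6. Calculate areas under percent-death curves for initiators and neighbors individually, because pooling disguises blocked spread as partial rescue. Initiator protection by bipyridyl supports iron dependence.
7. Corroborate with 3–5 µM ferrostatin-1 before illumination, since bipyridyl also binds other metals.
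8. Verify GPX4 removal under chelation and illuminate a degron-free control to exclude a failed trigger and phototoxicity.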